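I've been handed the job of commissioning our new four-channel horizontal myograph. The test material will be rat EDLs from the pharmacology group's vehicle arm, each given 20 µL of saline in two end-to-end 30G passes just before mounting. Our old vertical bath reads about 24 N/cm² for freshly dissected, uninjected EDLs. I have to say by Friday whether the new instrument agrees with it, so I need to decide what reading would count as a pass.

Muscles needled this way lose around three tenths of their peak tetanic force, however negligible the track looks in cross-section. I should therefore expect 24 × 0.7, or about 17 N/cm², and must not adjust the gain to reach 24. Asking for less saline is unlikely to help, since dry passes do the same harm.

That multiplier is too uncertain to certify an instrument. I'll request untouched and needle-only muscles too, match their handling, and stimulate at 150 Hz, where damage is visible. Untouched muscles should read near 24, with both punctured groups together below them.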